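When you measure how strongly material from killed bacteria activates immune cells, filter-sterilizing the sample can remove the activity you want to measure. This happens with Pseudomonas aeruginosa killed by the engineered lysin GRC-ML07 at 1 mg/mL. The unfiltered supernatant grows no colonies and raises NF-κB activity about sixfold in THP1-Dual reporter monocytes, but after 0.22 µm filtration it gives only a baseline signal. If you tested only the filtrate, you would wrongly conclude that the supernatant does not activate NF-κB.

One possible explanation is that the lysin binds lipopolysaccharide, peptidoglycan and DNA into aggregates that the filter retains. Alternatively, the filter may catch dead cells and wall fragments, or adsorb soluble stimulants, whether or not lysin binds them. Testing unfiltered material avoids the loss in each case.

Split one preparation, leave the main portion unfiltered, and pass the rest through a 0.22 µm filter as a paired comparison. Confirm sterility by plating 100 µL of each on Mueller–Hinton agar overnight at 37 °C. Require no colonies, since live bacteria would confound the result. Add 20 µL of each portion to 50,000 monocytes in 180 µL and incubate for 20 hours, alongside buffer and lysin-only controls. This reveals activity that filtration removes, although supernatant may not hold all the activity of the whole lysate.

If both portions are sterile and the monocytes stay viable, a weaker response to the filtrate means that filtering underestimates activity. If both signals sit at baseline, you have learned nothing about filtration.

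Don't assume that the loss carries over to other lysins, doses, strains, membranes or readouts, or to bacteria killed without lysin. Check first by running the same filtered and unfiltered pair in your own system.

Filtering is still right when you care only about what passes through the membrane, as with a product that will be used filtered. It is also acceptable when both portions give equal, unsaturated signals above the controls with your preparation, membrane and readout. Filtered broth from untreated P. aeruginosa strongly activates NF-κB. However, it comes from a growing culture rather than from harvested cells treated with lysin, and its activity does not show that your lysate can be filtered without loss.

Unless you want only filterable material or have shown that filtering loses no signal, base your conclusion on unfiltered material confirmed sterile by plating, and use the filtrate only for comparison.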